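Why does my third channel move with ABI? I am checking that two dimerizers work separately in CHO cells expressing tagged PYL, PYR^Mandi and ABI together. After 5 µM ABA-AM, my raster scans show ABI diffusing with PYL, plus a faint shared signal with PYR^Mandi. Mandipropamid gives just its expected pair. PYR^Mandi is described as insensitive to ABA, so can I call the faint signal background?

Best answer: This pattern appears because PYR^Mandi still responds weakly to micromolar ABA-AM, even alongside PYL, whereas PYL does not detectably respond to mandipropamid. Residual affinity is the likely, though untested, explanation.

Calling it background could hide real binding. Fit a diffusion model to that cross-correlation, and assign zero only if noise prevents a meaningful fit. Then lower ABA-AM while following both pairs. Around 200 nM should bring the leak under roughly 10% and preserve PYL recruitment. That guidance comes from COS-7 cells, so verify it in CHO.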